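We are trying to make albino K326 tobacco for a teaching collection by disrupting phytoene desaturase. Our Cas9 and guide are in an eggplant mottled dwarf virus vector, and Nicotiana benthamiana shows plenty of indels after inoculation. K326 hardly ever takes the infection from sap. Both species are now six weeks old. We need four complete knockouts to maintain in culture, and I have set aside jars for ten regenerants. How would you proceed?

Order more jars, and cleft-graft N. benthamiana onto K326 rootstocks. Orientation matters most. Tobacco underneath gets around triple the editing of tobacco on top, even though a growing scion ought to attract phloem-borne virus. This has had little replication, so a few reversed grafts would be a useful check.

Keep several leaves and axillary buds on each rootstock. Let the unions heal for a week, then rub fresh infected sap onto two scion leaves and rinse, working under insect-proof containment. Around five weeks later, sequence young, symptomatic tobacco leaves. Place sterilized discs from the best ones on Murashige and Skoog medium with 1 mg/L benzylaminopurine, without selection, for four to six weeks.

Uninfected cells seem to have the advantage in culture, so leaves at 70% editing will give only about a third edited plants. Full knockouts are scarcer, perhaps one in seven. Four therefore require about 28 regenerants on average, and I would grow 45. Genotype both homeologs, including in green shoots, and use RT-PCR to check for remaining virus.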